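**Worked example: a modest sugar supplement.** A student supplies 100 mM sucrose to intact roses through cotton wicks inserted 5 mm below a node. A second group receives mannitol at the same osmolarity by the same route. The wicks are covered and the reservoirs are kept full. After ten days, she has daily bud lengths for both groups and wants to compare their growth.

The concentration, 100 mM, is comfortably within the working range of a wick, which extends to about 200 mM. At 300 mM or more, sugar can crystallize even on covered cotton and reduce delivery by an unknown amount. Such solutions are instead fed through an immersed, cut leaf rachis that is recut after a week. This student's dilute solution calls for no such change. She should keep her wicks, give them the routine visual inspection, and compare bud growth between the sucrose and mannitol groups as planned.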